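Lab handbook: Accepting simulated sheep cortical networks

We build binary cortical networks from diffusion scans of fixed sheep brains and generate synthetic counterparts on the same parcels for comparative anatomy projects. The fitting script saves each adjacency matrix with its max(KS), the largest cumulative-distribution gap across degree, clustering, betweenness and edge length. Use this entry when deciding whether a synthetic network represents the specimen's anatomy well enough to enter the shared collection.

1. Do not accept a network on its score alone. In human cortex, max(KS) mainly reflects short-range structure. Rewiring long edges changes it less than rewiring short ones, despite displacing hubs more.
2. Calibrate on the specimen, because that pattern is not established in sheep and rests on limited human evidence. Progressively replace edges with absent ones of similar length, moving each once. Use shortest-first, longest-first and random orders, averaging about 30 runs each.
3. Plot all four KS components and nodal degree correlation against the fraction moved. Wherever correlation falls while the score stays low, the score is overlooking hub displacement.
4. Always calculate each candidate's recovery, shared edges divided by empirical edges, by length band. This is the essential check, because plentiful short edges can conceal missing long ones. Scale the human cutoffs of roughly 30 and 90 mm to the smaller brain.
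5. Record each band's fraction of false generated edges and the degree rank correlation, which expose invented pathways and misplaced hubs. Label candidates that score well but fail these checks as distribution matches only.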